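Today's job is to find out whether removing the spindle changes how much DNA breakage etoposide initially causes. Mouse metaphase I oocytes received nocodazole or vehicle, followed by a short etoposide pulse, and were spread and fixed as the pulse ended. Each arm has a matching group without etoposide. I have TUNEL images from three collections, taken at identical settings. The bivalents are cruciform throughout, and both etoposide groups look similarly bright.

Seeing nocodazole alongside TUNEL makes me check the timeline. The signal becomes misleading when damaged oocytes spend a recovery period without microtubules. Their bivalents then lose their organisation, and labelling can fall while breaks persist, probably because the enzyme cannot get in.

These oocytes were fixed at the end of the pulse, so they had no such period. TUNEL still responds to fresh damage in nocodazole, and the preserved bivalent shapes fit with that. The ordinary intensity comparison is appropriate.

I will outline the chromosomes on the DNA channel, measure mean TUNEL intensity inside the outline and subtract local background. After averaging the oocytes within each group and collection, I will calculate induced signal as etoposide-treated minus matching untreated. Then I will compare nocodazole with vehicle, paired by collection, and give the difference with its confidence interval.

If the numbers match my visual impression, I will report no detectable effect of spindle removal on initial breakage, with the interval showing how large an effect we could have missed.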